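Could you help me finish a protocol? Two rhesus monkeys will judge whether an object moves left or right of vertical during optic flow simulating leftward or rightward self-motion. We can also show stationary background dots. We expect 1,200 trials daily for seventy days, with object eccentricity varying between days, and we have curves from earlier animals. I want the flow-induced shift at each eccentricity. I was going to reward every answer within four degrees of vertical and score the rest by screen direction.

Change the reward rule so that it follows each monkey's perceptual shift. Outside your free window, the flow will cause errors mainly in one direction. A monkey can earn more by adopting an opposing criterion for each flow, which could substantially reduce your measured effect within a few dozen sessions. Random or withheld rewards inside the window share this weakness.

1. Train with stationary dots until performance is steady and unbiased. Keep those trials mixed in afterward, because they distinguish perception from decision bias.

2. Model all backgrounds together as Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Object direction is x, Φ is the cumulative normal, λ covers lapses, S_c is sensory noise, and D is a common decision bias. The perceptual shift P_c is zero for stationary dots.

3. Build Gaussian priors for P_c from your earlier animals, letting the two flows differ in magnitude. Use a zero-centered Gaussian for D and gamma priors for S_c. Flat priors would leave rewards erratic for hundreds of trials.

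4. Open each day with boundaries at the prior means. When all conditions have been shown, begin updating after every trial.

5. Pay rightward choices when x exceeds P_c's posterior mean, and leftward choices when it falls below. Never add D, since decision bias should lose reward. Center your directions on each boundary where possible.

6. Overnight, refit the priors hierarchically with eccentricity as a predictor. Take their widths from predictive uncertainty, including daily variation, because overly tight priors distort estimates.

Before starting, confirm recovery of known shifts from simulated reward-learning agents, even with priors two standard deviations off. During collection, regress each day's final estimate minus a time-independent prediction on session number. A trend toward smaller shifts suggests compensation.

The plan assumes unbiased neutral perception, a shared D, and estimation faster than criterion learning. Previously learned compensation will pass for perception. Animal evidence is thin, and stable estimates can still be wrong.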